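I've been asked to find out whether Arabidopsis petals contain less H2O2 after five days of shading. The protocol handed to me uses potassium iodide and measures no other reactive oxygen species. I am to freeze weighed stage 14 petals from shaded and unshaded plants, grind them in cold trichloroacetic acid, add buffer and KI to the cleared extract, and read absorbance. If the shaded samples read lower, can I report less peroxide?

KI and petals together make me think of superoxide. When living Arabidopsis petals get repeated KI as a scavenger, their superoxide staining goes up, an observation based on unquantified pictures with one probe. Other labs get the opposite direction in ROS-overproducing mutant or pathogen-exposed roots. For a treatment like that, I would stain for both species against mocks to check my own tissue, and I wouldn't put a phenotype down to H2O2 loss alone.

But where does the iodide enter this protocol? It goes into an acid extract, after the petals have been frozen and ground. No living cell remains to become stressed or adjust its superoxide production, and there is no superoxide dye whose behavior could change. The iodide is simply the detection reagent: peroxide oxidizes it, and the resulting triiodide absorbs light. Whatever shading does to the petals is finished before KI arrives.

I'll run the assay as written, with its ordinary blanks and H2O2 standards, normalize to fresh weight, and report lower readings as less extractable peroxide in shaded petals.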